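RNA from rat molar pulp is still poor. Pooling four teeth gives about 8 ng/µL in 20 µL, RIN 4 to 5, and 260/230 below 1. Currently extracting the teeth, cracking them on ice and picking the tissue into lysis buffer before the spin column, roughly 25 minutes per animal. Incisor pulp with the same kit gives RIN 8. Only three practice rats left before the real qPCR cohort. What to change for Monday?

Stop picking out the pulp and freeze each molar the moment it comes out. Your incisor result suggests the kit is fine, so the likeliest problem is 25 minutes of degradation in a tiny sample.

On Monday, cull one rat at a time, quickly scrape off gingiva and ligament, and drop each tooth into liquid nitrogen, aiming for five to ten minutes overall. Crush the four teeth in a nitrogen-cooled pulverizer and tip the frozen powder into 1 mL TRIzol. Homogenize, spin out the mineral at 12,000 g for five minutes at 4°C, and separate the supernatant with 200 µL chloroform. Mix the aqueous phase with an equal volume of 70% ethanol and load onto a micro column with DNase treatment.

The low 260/230 probably reflects guanidine carryover, exaggerated by dilute RNA. Add an extra ethanol-based wash, spin dry, elute in 14 µL and quantify by fluorescence.

Whole teeth bring some cementum and residual ligament. If you need pulp alone, use the second rat to try splitting each tooth immediately and dissecting under RNAlater. Repeat the better method on the third.

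A RIN around 7 is plenty. If you stay near 5, qPCR is still workable with random priming, amplicons of 70 to 120 bp and two or three validated reference genes, provided quality is similar across groups.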